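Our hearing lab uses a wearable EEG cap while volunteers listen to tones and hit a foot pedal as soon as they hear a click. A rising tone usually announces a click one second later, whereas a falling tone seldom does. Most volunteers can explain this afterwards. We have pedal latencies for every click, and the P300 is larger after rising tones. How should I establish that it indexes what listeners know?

The enhancement may mark trials on which listeners readied their foot, so it could miss knowledge they left unused. Within each aware listener, pair rising and falling trials with pedal latencies within 5, 10 and then 15 ms, and average the amplitude differences. Also compute fastest-third minus slowest-third amplitude for rising tones alone. If matching erases your effect while the speed contrast recreates it, report cue use and test knowledge by forced choice. Evidence across laboratories is mixed, so let both checks on your recordings decide.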